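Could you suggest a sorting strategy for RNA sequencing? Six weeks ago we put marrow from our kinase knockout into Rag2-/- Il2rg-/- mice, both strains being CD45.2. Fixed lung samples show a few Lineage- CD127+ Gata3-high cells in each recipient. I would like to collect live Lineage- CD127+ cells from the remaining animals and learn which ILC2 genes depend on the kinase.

Sequencing now could give you a host transcriptome labeled as knockout. These recipients can retain their own lung Lineage- CD127+ cells, some Gata3-high, which lack ST2 and CD25. Labs differ on finding them, so first stain untransplanted, identically conditioned mice from your colony.

Since CD45.2 cannot establish origin here, require both ST2 and CD25. Confirm that this gate is essentially empty without a transplant and fills after wild-type transfer. Sort from it only if knockout counts clearly exceed background. Genotype any cells lacking these markers before calling them mutant.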